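A brain imager naturally assumes that cleaning the same scans twice gives the same answer. But the denoiser ICA-AROMA starts randomly, and reruns can differ enough to reverse its ranking against another method. Resampling participants from one run shows none of this spread.

Someone dating a plant lineage from one distant fossil can likewise obtain a narrow age interval by resampling aligned sequences. Assemble, align or filter those sequences differently, and the age can shift by millions of years, well beyond that interval. Each error bar covers only what was allowed to vary.

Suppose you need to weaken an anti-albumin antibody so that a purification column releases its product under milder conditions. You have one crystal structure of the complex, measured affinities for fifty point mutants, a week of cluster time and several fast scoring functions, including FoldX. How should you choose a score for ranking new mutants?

The mutants have no structures, so the comparison rests on inputs that you must generate. Generate them one way, and that decision's influence stays invisible. Here the builder stands where the denoising run or alignment stood, and replicate models are the resamples. A useful score could lose because of the structures it was given. The remedy resembles realigning more than reseeding, since reruns retain a builder's systematic errors.

Treat every result as belonging to a builder and a score jointly. Rosetta structures can roughly double FoldX's correlation relative to Modeller's, although support for that figure is narrow. Minimization, repair and averaging are no substitute for changing the builder.

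1. Set aside some mutants for confirmation.
2. Build about twenty models per sequence, parent included, with Rosetta and a second builder. Keep template and minimization identical.
3. Apply every score, with its own preparation, to both ensembles. Correlate each sequence's average with RT ln Kd.
4. Compare pairs by bootstrapping over mutants, and test the best on the reserved set.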